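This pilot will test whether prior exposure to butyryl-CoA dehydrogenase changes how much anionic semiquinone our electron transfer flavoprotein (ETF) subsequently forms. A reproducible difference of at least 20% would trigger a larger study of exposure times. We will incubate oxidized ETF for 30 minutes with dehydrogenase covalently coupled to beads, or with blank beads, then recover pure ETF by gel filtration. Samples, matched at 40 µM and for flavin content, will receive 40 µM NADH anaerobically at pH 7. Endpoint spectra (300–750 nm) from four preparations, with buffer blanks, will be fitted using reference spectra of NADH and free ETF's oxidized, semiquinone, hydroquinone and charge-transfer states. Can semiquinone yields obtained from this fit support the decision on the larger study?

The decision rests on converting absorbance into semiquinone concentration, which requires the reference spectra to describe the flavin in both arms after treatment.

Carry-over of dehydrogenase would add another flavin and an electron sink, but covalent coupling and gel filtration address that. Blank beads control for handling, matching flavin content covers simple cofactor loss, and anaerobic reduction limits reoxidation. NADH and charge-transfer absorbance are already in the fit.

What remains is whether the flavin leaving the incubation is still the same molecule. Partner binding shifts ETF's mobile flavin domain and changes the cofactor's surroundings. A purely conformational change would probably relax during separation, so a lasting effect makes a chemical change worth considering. The test is whether anything in this procedure would make such a change likely enough to mislead the pilot. The ETF is oxidized during a short incubation, and it meets NADH only after the dehydrogenase has gone. Nothing described points to altered flavin chemistry. The spectral effect I have concrete reason to expect comes from a bound partner, and that requires the partner to be in the cuvette. Here it stays on the beads, and gel filtration returns pure ETF. Both arms therefore contain free ETF at the same concentration, flavin content and pH, which is what the reference spectra describe.

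Even an unexpected modification would have to differ between the arms to create a false difference in yield. It would then be a lasting consequence of exposure, itself a reason to study exposure times. A substantial new absorbing species would also tend to leave systematic misfit between 300 and 750 nm, so I would look over the residuals as in any spectral fit.

The decision is only whether to investigate further, and four preparations will show whether a difference repeats. The fitted semiquinone yields can support that decision. I would run the pilot as designed and start the larger study if the arms reproducibly differ by at least 20%.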